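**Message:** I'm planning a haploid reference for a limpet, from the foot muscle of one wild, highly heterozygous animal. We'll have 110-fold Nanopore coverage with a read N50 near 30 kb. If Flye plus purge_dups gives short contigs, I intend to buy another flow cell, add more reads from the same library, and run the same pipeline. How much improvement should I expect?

**Reply:** You would be adding more of the same mixture. More data helps when a reconstruction stops for lack of evidence. When it stops because two incompatible routes are both well supported, more data supports both, and erasing one route afterwards leaves the pieces unjoined.

At 110-fold you are unlikely to be short of evidence. I suspect that the limpet's two haplotypes would be causing the breaks, in which case you should expect little gain, and might wrongly decide that the genome is too repetitive to assemble. Many duplicated BUSCOs in the unpurged draft would support my suspicion.

Try using fewer reads first. With LAST and last-split, align them to all contigs, so that flagged haplotigs compete with their partners. Remove reads assigned to the haplotigs, keep the unaligned ones along with the rest, and assemble from scratch. Flag again with cutoffs suited to the new coverage histogram, and go round until purge_dups finds nothing.

In tunicates contiguity typically climbs in the early rounds, but I can't promise a figure for a limpet, so compare with your once-purged draft. Save every round, rule out those losing appreciable completeness, and choose on contiguity and BUSCO duplication together, regardless of which came last.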